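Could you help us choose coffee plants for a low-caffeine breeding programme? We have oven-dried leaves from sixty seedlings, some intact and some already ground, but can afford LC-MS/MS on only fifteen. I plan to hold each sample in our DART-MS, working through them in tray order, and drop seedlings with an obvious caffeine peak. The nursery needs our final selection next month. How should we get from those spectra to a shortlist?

Your shortlist depends on each peak belonging to its own seedling. Even intact leaves, held bare, can burn and scatter particles into the inlet as ground ones do. Lingering caffeine could make you discard your best plant.

Contain every sample in porous paper, which stops fragments but passes caffeine. Using gloves, fold 7 cm qualitative cellulose paper (80 g/m²) twice into a cone. Place 10 mg of leaf or 20 mg of powder at its apex and clamp without glue or staples. Centre the apex on the gas axis against a height stop, keeping the holder outside the flow and the source 3 cm from the inlet.

Collect positive ions for 30 seconds with 3 L/min helium. Begin at 350 °C and grid 50 V for leaves, or 200 °C and 350 V for powders. As these settings are provisional, adjust height and temperature until a weak positive exceeds signal-to-noise 3 in triplicate, without passing 400 °C or one minute.

Run empty cones per setting and after strong positives, checking for debris and scorching. Drop plants only when blanks are clean. Enclosure can suppress weak peaks, so let LC-MS/MS decide among the remaining candidates.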